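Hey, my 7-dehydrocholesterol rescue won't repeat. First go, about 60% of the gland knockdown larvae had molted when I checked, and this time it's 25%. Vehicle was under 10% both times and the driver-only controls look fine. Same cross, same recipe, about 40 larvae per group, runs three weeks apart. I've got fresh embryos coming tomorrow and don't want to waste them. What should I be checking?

My best bet is that the 7-dehydrocholesterol has oxidized. It goes off readily in light and air, especially in solution or food, and three weeks is plenty. Make tomorrow's stock fresh, ideally from an unopened vial, and distrust yellowed powder. Add it once the food has cooled to about 50 °C, keep everything dark, and replace the food every day or two. Store the powder at -20 °C or colder, under argon or nitrogen if you can.

Next I'd check timing. Rescued larvae often molt late, so a single check can give 60% or 25% with a modest difference in age or temperature, while the controls have long since finished. If you still have the second batch, look today. If they've caught up, it was mostly a delay. This time, collect larvae hatched within a two to three hour window and score twice daily by mouth hooks or spiracles, counting dead and missing animals too.

The third possibility is uneven dosing, since the sterol can come out of cold ethanol. Check for crystals, warm briefly until clear, mix thoroughly into the food, and match the ethanol across groups. Avoid adding plain yeast paste, which larvae will eat instead. Also check the incubator, because a warmer run can strengthen GAL4 knockdown and make rescue harder.

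Tomorrow, split the knockdown larvae among vehicle, old stock if you have it, fresh stock, and 20-hydroxyecdysone at about 0.3 mg/ml of food, with driver-only controls alongside. Aim for three vials of 15 to 20 each, since one bad vial can swing a whole result. If embryos are short, drop the old stock. If you're using the rescue to locate the defect, record the furthest stage reached and compare sterol with hormone at third instar. Extra sterol can push even a broadly weakened pathway through one molt, so that alone won't place the block.

If fresh beats old, it was the stock. If both recover, suspect timing or food preparation. If only the hormone works, order new powder and try half, normal and double doses. If that fails too, check temperature and the parental genotypes. Keep the parents laying so you have a backup batch.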